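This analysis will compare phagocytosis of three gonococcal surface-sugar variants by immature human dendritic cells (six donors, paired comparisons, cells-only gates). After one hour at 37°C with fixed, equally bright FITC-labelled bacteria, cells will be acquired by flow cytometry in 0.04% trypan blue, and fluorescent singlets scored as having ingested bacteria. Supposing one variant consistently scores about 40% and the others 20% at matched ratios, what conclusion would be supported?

The reading depends on trypan blue suppressing the fluorescence of bacteria outside the cell while being excluded from live cells. Quenching is never perfect, so we have considered whether a variant that merely sticks better could appear to be ingested more often.

For that to explain the gap, about a fifth of all cells would have to carry enough surface bacteria for their residual fluorescence to cross the gate, while having ingested none that could be detected. Trypan blue at 0.04%, or 0.4 mg/ml, is within the usual range for quenching FITC, has ready access to fixed bacteria and remains present during acquisition. If, as a rough illustration, a tenth of the signal survived, it would take ten external bacteria to equal one unquenched bacterium. Immature dendritic cells are strongly phagocytic, and it is unlikely that so many would hold multiple bacteria at 37°C over an hour without taking any in. Residual surface signal may add a few dim events near the gate, but it is not a plausible source of a 20-point difference.

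Equal brightness and matched ratios remove labelling and dose as explanations. Phagosomal acidification dims FITC for all three variants, so the absolute percentages may be somewhat conservative. We will compare variants within donors, treating the six donors as the replicates, and report the paired differences with confidence intervals.

The score measures the proportion of cells that have taken up bacteria. It reflects the whole process from attachment to engulfment, so better attachment leading to more ingestion counts as a real increase in phagocytosis.

A consistent result of 40% against 20% would therefore support the conclusion that this variant is phagocytosed more readily, with about twice as many immature dendritic cells ingesting it within one hour under these conditions.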